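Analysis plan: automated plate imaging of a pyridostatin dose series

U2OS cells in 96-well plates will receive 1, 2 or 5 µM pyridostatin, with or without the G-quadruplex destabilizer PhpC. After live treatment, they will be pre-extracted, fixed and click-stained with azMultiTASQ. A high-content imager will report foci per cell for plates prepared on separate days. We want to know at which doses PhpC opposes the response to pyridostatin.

Every plate will carry both vehicle wells (V) and PhpC-only wells (P). With this staining, PhpC itself can increase foci, modestly in nuclei and severalfold in cytoplasm. Two curves normalized to vehicle could therefore overlap even where suppression is strong. Evidence for this increase is limited, so we will report our own P/V.

PhpC (20 µM) will precede the four-hour ligand exposure by one hour. Fixed cells will receive 20 µM probe for one hour before dye coupling. We will hold thresholds constant within each experiment, mask nucleoli and correct faint cell outlines by hand.

For each plate, dose and compartment, the ligand-only mean (L) will be divided by V, and the combination mean (PL) by P. We will then calculate R = (PL/P)/(L/V) and test log R against zero across independent plates.

A subtoxic dose will count as suppressed when L/V clearly exceeds one and R falls below one. Because a larger denominator alone lowers a ratio, we will also require PL − P < L − V and images in which spots remain separable. PhpC binds weakly, so suppression is likeliest at low doses.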